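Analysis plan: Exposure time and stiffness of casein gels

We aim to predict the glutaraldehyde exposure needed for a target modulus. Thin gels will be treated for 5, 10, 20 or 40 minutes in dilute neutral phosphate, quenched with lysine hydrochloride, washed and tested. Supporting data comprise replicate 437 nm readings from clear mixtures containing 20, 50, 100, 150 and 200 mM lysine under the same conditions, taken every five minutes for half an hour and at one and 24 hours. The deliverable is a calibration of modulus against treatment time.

The conventional analysis adopts the largest lysine excess and treats its addition as the end of cross-linking. However, the salt delivered with that excess can delay the quench without lowering its final conversion. Gels would keep stiffening, distorting the shortest exposures most. We will therefore settle the quench before fitting.

All baseline-corrected curves will be expressed as X(t) = A(t)/A∞, with one A∞ taken from the late plateau on which the high concentrations agree. We will select the concentration giving the greatest X by the scheduled wash, which must fall within the gels' tolerated total exposure.

An additional run will compare 50 mM lysine hydrochloride with and without 150 mM NaCl, with pH monitored. A shift toward the 200 mM trace will indicate a salt contribution.

Modulus will then be fitted against treatment time using that single quench and wash schedule. The fit will include an intercept, because cross-linking continues during quenching, and will apply only to that schedule.

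We will verify that modulus is stable after washing. Because absorbance overlooks colorless adducts, an independent aldehyde measurement will take precedence in any disagreement.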